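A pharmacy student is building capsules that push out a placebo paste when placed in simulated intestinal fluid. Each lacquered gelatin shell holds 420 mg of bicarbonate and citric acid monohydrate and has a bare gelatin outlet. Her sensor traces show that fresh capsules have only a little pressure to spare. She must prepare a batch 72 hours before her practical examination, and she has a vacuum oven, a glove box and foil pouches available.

A burst reading arises when climbing gas pressure meets the strength of the outlet, and that strength seems to decline as the gelatin soaks.

**Question 1. Should she put the acid in the oven?**

No. Lacquer keeps most outside water away, so the reaction relies partly on water in the acid crystals. Without it, pressure climbs slowly and meets a softer outlet. She could lose over half her pressure, far more than she can spare.

**Question 2. How should she make the batch last?**

She should combine bicarbonate and undried acid at 1.2 to 1 by mass, working at 15–19% relative humidity. In that same air she should fill the shells, seal them with UV-curing glue and close the pouches. Once heat-sealed, these stay at room temperature without desiccant to avoid brittle shells.

**Question 3. What should she expect, and how can she be sure?**

The capsules should fire later but about as strongly. Support for this is limited, so she should first compare traces from at least five fresh and five stored capsules with the pressure her paste requires.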